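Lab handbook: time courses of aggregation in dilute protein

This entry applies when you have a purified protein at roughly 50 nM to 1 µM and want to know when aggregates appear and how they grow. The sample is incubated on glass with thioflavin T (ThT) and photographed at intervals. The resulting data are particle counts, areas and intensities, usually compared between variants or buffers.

A rushed experiment can report little aggregation when the dye itself has suppressed it. For dilute full-length p53, 10 µM ThT can be inhibitory, while 1 µM allows particle imaging without significant perturbation.

1. Begin with 1 µM from a filtered, absorbance-checked stock. Molar excess is unnecessary, and doses for staining finished aggregates may disturb growing ones.

2. Incubate your most dilute aggregating sample with 0, 0.5, 1, 5 and 10 µM ThT, because guidance from p53 alone may not transfer.

3. Equalize dye before comparing final counts, areas and intensities, so staining cannot obscure inhibition. Retain the lowest dose that is visible live and matches dye-free growth.

4. Average about fifty 50 ms frames and bandpass filter, which improves detection without extra dye.

5. Image fixed fields in sealed, humidified droplets, since transfers lose aggregates. Pilot for up to 72 hours, because dilute reactions are slow.

6. Base mass estimates on initial minus measured soluble protein, since some spots may be soluble oligomers.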